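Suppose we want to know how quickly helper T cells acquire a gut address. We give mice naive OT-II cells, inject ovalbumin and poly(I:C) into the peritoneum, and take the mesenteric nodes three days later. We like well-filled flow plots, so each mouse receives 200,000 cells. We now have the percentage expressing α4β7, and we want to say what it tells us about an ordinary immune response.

Run 5,000- and 50,000-cell transfers beside that group, and sample all three on days 3 and 5. You might expect crowded precursors to compete for priming and express less α4β7. In fact, both larger doses raise the day 3 fraction. Subtract the low-dose percentage from each higher-dose percentage, with confidence intervals, to estimate the exaggeration. Expect it to vanish by day 5, so a late check alone will falsely reassure you. CXCR5 frequency and relative egress show no detectable dose effect. This is established for only one receptor and regimen, so titrate again if you change either.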